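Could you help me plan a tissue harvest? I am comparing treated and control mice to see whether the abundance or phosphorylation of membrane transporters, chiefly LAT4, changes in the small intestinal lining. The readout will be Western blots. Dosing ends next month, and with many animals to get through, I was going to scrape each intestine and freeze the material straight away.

Plan on isolating villi, because scraping can leave LAT4 unblottable, probably by mixing damaged cells with digestive proteases. Use ice-cold, calcium- and magnesium-free PBS with protease and phosphatase inhibitors. Open the intestine, wipe away mucus, and wash short pieces vigorously three times. Rotate them for 30 minutes in 2 mM EDTA, transfer to fresh PBS, and invert until villi detach. Pellet and rinse these before lysis. Phosphorylation changes remain detectable despite the delay. The evidence comes from one laboratory, so verify full-length LAT4 in a pilot preparation first.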